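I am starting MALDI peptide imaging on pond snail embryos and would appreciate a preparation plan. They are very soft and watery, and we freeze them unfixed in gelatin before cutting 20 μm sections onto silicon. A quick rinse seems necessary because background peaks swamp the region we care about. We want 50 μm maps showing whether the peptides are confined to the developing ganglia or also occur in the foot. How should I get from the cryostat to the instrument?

Pay most attention to how the rinse leaves the tissue. As liquid evaporates from tiny pores, surface tension pulls on their walls, and soft, unfixed sections can crack badly enough to spoil a 50 μm map. Swapping a nitrogen stream for a desiccator does not remove that force. Critical point drying does, because supercritical CO₂ can be released without forming a liquid surface. Ask your electron microscopy facility for access.

The support comes from planarians and is qualitative, so begin with adjacent embryo sections dried by all three routes. Compare cracks, peptide intensity and signal beyond the tissue edge. If your embryos tolerate an ordinary route, keep it. For the CO₂ route, work as follows.

1. Take a picture of the mounted section, and set up your baths beside the dryer.
2. Wash for 10 s in ice-cold 150 mM ammonium acetate, followed at once by 30 s in pure isopropanol.
3. Immediately immerse the chip in about 10 ml of isopropanol in the chamber, adding more if needed to cover it. Letting it dry here defeats the purpose.
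4. Run in bone-dry liquid CO₂ gently for 90 s, then at the normal rate for 30 s.
5. Purge with liquid CO₂ for 4 min. Your machine may need longer to clear the alcohol.
6. Maintain more than 1200 psi and 31 °C for 4 min.
7. Lower the pressure slowly to 550 psi, with enough warmth to stop CO₂ condensing, and vent.
8. Take another picture and inspect the foot and ganglia, as pieces can still be lost.
9. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation.
10. Draw peptides into the matrix using a humidity chamber with 1 ml of 5% acetic acid, at 85 °C for 225 s.

Finally, verify that the background has cleared and that familiar neuropeptides match the ganglia in a nuclear-stained neighbor. Lipids and small metabolites would need separate validation because these solvents may remove them.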